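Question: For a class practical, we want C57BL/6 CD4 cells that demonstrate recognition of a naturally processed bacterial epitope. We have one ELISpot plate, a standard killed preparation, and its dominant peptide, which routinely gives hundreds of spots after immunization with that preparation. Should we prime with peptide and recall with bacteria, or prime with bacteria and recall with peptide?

Best answer: Your second option reads one specificity out of a response to many. That can give false negatives, probably because each target gets only a small share of the responding cells. It is why untested predictions are better screened by priming with peptides and recalling with killed bacteria beside peptide-only wells.

For the problem to arise, though, the cells must be rare enough to vanish into background. Your epitope is dominant and easily counted under these very conditions. Prime with the bacteria and recall with the peptide, using your ordinary unimmunized and no-antigen controls.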